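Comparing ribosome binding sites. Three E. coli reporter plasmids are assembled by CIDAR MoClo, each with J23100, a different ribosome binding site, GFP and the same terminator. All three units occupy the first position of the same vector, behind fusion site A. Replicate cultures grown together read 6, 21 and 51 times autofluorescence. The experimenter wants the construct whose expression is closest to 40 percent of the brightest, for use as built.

Comparisons involving short promoters can mislead when the constructs have different upstream junctions. RNA polymerase contacts DNA ahead of the -35 box, so a change of scar can produce a tenfold difference that is wrongly credited to another part. In this set, however, every promoter sits behind site A in the same vector. The upstream DNA is identical and cannot account for the differences, and the selected plasmid will keep that context in use.

The standard analysis therefore applies. Subtract autofluorescence from each geometric mean and divide by the corrected value of the brightest construct. In multiples of background, the corrected signals are 5, 20 and 50, giving relative expression of 10, 40 and 100 percent. Confirm that the replicates agree and that the readings lie within the detector's linear range.

The differences can be attributed to the ribosome binding site parts as they behave with this gene. Choose the middle construct, verify its sequence and use it. No additional spacer or screening is needed.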